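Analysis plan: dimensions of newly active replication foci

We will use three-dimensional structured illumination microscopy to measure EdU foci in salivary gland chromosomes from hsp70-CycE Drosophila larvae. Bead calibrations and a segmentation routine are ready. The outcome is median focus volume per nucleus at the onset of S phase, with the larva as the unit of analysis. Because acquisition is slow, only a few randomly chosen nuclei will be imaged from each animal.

Random selection requires nuclei at a common stage. We will therefore warm larvae nearing pupation, whose own replication has mostly ceased, for 30 minutes at 35 °C, and dissect after 70–90 minutes at room temperature. A conventional 37 °C shock staggers entry, probably through uneven transcriptional recovery, so focus volume would be confounded with time spent replicating. Since the evidence is qualitative, a widefield pilot with unshocked controls will cover 60–100 minutes in ten-minute steps. Collection will be fixed at the earliest point giving almost uniformly early patterns.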